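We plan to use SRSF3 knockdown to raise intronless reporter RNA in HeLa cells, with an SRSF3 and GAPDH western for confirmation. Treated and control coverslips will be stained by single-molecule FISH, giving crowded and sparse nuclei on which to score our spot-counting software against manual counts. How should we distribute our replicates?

Depleting a protein can disturb several functions together, inflating the apparent importance of whichever one you had in mind. Likewise, a mutation meant to stop the kinase BRAF from pairing also weakens its binding to some drugs, exaggerating how much their effects need pairing. In your cells, SRSF3 knockdown also lowers the exosome adaptor NEXT (RBM7, ZCCHC8 and MTR4), so the extra reporter may reflect lost decay machinery.

That misleads only someone who is explaining why the RNA rose. You're comparing two counts of the same image, and a spot is a spot by either route. Keep your western as planned. Start with three independent transfections, stained separately, and choose nuclei from each that span your full range of densities.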